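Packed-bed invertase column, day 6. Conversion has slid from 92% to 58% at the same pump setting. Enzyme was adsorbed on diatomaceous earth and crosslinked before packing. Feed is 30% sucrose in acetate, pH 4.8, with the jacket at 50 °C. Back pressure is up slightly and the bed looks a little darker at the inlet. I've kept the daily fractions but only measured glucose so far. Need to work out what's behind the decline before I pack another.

My best bet is that the invertase is slowly inactivating after six days at 50 °C, with leaching next, since crosslinking doesn't bond it to bare diatomaceous earth. Third is fouling or microbial growth causing channelling. The dark inlet and extra pressure fit that, but both changes are small and may be incidental.

First I'll measure the actual flow, check the feed pH and rerun early and late fractions against fresh glucose standards. Then I'll use the saved fractions to test for leaching, incubating a little of each with fresh sucrose beside a boiled portion. Extra glucose in the unboiled tube means that enzyme came off. It would also have kept working in storage, so any late measurements would overstate conversion. Cloudiness or a falling pH would suggest microbes.

Before unpacking, I'll run a pulse of blue dextran to look for early or uneven breakthrough. Then I'll assay washed inlet, middle and outlet samples in stirred tubes against unused material, if I have any. Normal activity means that the problem is flow through the bed. Loss mainly at the inlet points to fouling or something in the feed, and I'll check that layer under the microscope. Even loss with inactive fractions points to heat.

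If it's heat, I'll run the next column at 40 to 45 °C, with more enzyme or slower flow to compensate. If it's leaching, I'll aminate the support with APTES and activate it with about 2% glutaraldehyde before adding enzyme. For fouling or growth, I'll make feed daily, filter it at 0.2 µm, add a guard bed and decant the fines before packing. Autoclaving acidic sucrose would hydrolyse it, so filtering is the better choice.

If the tests are ambiguous, I'll use covalent coupling, filtered feed and 45 °C together, trying a small bed first. Either way, I'll collect future samples straight into a boiling bath, keeping an unheated portion for leach checks, and store some unused catalyst cold as a reference.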